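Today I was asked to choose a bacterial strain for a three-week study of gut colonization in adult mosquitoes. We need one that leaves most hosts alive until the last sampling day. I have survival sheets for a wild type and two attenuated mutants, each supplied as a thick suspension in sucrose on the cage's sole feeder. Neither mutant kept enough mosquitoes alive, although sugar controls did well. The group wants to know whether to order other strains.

I cannot reject either mutant yet, because only the controls had a clean drink. Lack of water can take over a week from mosquitoes carrying a mild strain, against a few days with a harsh one, which could change our choice. That estimate is tentative, so I will rerun every group with a separate sterile water feeder, alongside matched cages without one, and compare median survival between conditions. I will also plate guts early and late. Any mutant whose hosts stay colonized and last three weeks with water remains a candidate.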